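The difference between treated and untreated samples contains everything a drug does, whatever it was bought to do.

Gadolinium is used to measure a sodium leak that grows in neurons when external calcium and magnesium fall. It seems also to block an unidentified current flowing the other way. Near resting voltage, subtraction therefore makes the leak look too small.

Nifedipine is used to block certain calcium channels, but in some fibroblasts it raises calcium itself, by an uncertain mechanism. Measured from that elevated baseline, a later response can look reduced, suggesting channels that may contribute nothing.

The errors run in different directions, but both come from an uncounted action on the readout.

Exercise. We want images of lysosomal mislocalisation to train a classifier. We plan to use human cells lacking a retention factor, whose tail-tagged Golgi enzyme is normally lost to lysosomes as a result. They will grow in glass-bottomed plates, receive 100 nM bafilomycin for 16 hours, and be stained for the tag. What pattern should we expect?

Solution. The drug's target works in several compartments, and the picture will reflect all of them. Besides stopping lysosomal digestion, bafilomycin neutralises the Golgi and endosomes. As with gadolinium, the extra action can oppose the intended one, and as with nifedipine, it happens before anyone looks. The resulting location has to be learned by observation: the enzyme can accumulate mainly in the Golgi, apparently because exit is blocked. Expect that possibility, although its strength varies between lines. The classifier could learn to call a Golgi pattern lysosomal.

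Establish a reference condition without bafilomycin. Prepare wild-type and mutant cells, untreated or exposed for 24 hours to E64d, leupeptin and pepstatin A. Isolate lysosomes and blot for the enzyme and its fragments, which can reveal delivery that staining misses. Compare both sets, because untreated lysosomes may digest nearly all they receive. Stain parallel wells with a lysosomal marker, and train only on a condition where blot and image agree.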